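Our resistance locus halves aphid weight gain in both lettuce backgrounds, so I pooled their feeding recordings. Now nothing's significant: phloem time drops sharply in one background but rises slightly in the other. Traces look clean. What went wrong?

Probably nothing went wrong with the recordings. Pooling averaged a sharp drop with a small rise and added the background difference to your error, so the effect disappeared. The locus may deter feeding in one background and make the sap harmful in the other. Both reduce growth, so matching weights don't justify pooling.

Reanalyze with locus, background and their interaction, with recording day as a block and plant as the replicate. Report resistant versus susceptible within each background, with confidence intervals, and say that you split them after seeing the data. The interaction tests whether the backgrounds really differ, and the slight rise may well be no change.

If the difference holds, I'd consider these explanations in order:

1. Aphids in the second background spend time in the phloem but are harmed by it or get less from it. Recordings measure duration, so they can miss slow flow or poor sap. Measure honeydew output over 24 hours on all four lines. Less honeydew despite normal phloem time suggests reduced intake, while normal output with poor growth suggests poor nutrition or a toxin. Also move nymphs after five days on each line to one susceptible lettuce, and compare their subsequent relative growth rates within each original background. Reduced feeding followed by recovery indicates deterrence, while normal feeding without recovery suggests toxicity. Other combinations remain ambiguous.

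2. Total phloem time hides the relevant behavior. Separate salivation (E1) from ingestion (E2), then compare E2 bouts longer than ten minutes and time to the first such bout. Prolonged salivation can make a struggling aphid look well fed. Keep aphids that never reach the phloem as zeros for duration and as censored observations for latency.

3. Resistance develops later in that background. A recording covers hours, whereas weight gain covers days. Record again on plants infested for two or three days, matching plant age and leaf position to the growth assay and aiming for about 20 usable traces per line.

Start with the E1 and E2 split, since it needs no new aphids, then run the transfer and collect honeydew, using aphids of matched size for the honeydew so that smaller bodies don't explain lower output. If nothing resolves it, you can still report that the locus reduces growth in both backgrounds, with reduced phloem time detected in only one.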